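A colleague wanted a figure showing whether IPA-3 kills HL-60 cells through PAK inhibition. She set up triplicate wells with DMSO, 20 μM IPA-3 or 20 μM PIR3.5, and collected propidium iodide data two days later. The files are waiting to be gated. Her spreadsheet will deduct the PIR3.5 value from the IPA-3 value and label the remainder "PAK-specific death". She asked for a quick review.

Deducting the inactive isomer is customary, but it assumes that both compounds have the same side effects, which is unsafe in HL-60. At this dose and time, expect PIR3.5 to kill most cells and IPA-3 roughly a third. Her remainder would then be negative and meaningless. That expectation rests on thin evidence, so she should inspect her uncorrected values and compare both compounds with DMSO at 5, 10 and 20 μM.

If the control proves toxic, she should say so and delete the subtraction. She must also avoid calling IPA-3 nonspecific, because the isomer may kill by a separate route.

The mechanism needs an unrelated PAK inhibitor and genetic depletion. An independent treatment must reproduce the death while lowering phospho-PAK2 Ser141 about as much as IPA-3 does at two hours.

Her repeats should use one cell density, since sparse cultures can accumulate more IPA-3 per cell. She can verify exposure by flow in unstained cells after an hour, using 405 nm excitation and 450 nm emission: (treated mean − untreated mean) / diameter³.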